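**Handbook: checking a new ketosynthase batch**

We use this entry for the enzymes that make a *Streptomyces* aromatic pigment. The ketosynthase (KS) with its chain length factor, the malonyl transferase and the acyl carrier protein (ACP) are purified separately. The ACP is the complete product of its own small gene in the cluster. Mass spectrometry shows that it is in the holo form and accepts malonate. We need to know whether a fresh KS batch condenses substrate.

The usual first choice is the pathway's own ACP, and here it is correct. A carrier cut out of an iterative type I synthase can load yet fail with an active KS, which justifies testing *E. coli* ACP alongside it. Ours is a complete, naturally separate type II protein, so it has lost no tether and needs no substitute.

1. Combine the new KS complex with its own holo-ACP, the transferase and malonyl-CoA, because these are the partners it will be used with.
2. Run a trusted KS batch at the same concentration, since this tests the shared reagents and provides a benchmark.
3. Include a tube without KS to reveal background peaks.
4. Stop samples at several times, acidify and extract with ethyl acetate, so that batches can be compared before substrate runs out.
5. Measure the expected polyketides by LC-MS, because loading alone does not demonstrate condensation.
6. Accept a batch that performs like the reference. If only the reference works, prepare fresh KS, since the carrier has just proved functional.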